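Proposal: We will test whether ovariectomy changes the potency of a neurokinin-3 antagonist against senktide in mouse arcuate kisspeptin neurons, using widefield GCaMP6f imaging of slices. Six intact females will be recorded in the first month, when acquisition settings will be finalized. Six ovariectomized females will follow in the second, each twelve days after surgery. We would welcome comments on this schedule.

Review: The schedule commits you to a measuring range before one of the groups has been seen. Resting signal from an indicator reflects the cell's physiology as well as how much indicator it holds, so a treatment can move the starting point and use up the room left for a response.

Here the range would be fitted to the dimmer group. In the second month, senktide peaks could exceed it, and partial inhibition would be invisible until they dropped back on scale. The antagonist would appear less potent after ovariectomy. By then, all your intact animals would have been used.

Expect these neurons to be several times brighter at rest after gonadectomy, even without evidently more GCaMP6f or more frequent events, and to respond more strongly to senktide. The cause is unsettled and the size rests on limited evidence, so you can't simply calculate a correction.

Please move a few surgeries forward and open with a pilot of both groups, using senktide without antagonist. If no single setting serves both, keep exposure and gain constant and match baseline histograms with the illumination. Begin with the 90th percentile of pixel intensity below about 30% of the camera's range, confirm that peaks don't saturate, and record the delivered power. Only then finalize the protocol, and interleave the groups across both months.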